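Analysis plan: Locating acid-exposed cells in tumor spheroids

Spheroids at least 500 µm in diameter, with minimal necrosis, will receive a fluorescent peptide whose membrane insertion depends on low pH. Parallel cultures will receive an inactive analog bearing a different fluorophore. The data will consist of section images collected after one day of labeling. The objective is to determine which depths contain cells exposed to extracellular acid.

The analysis will anticipate a core much brighter than the rim. A model of declining signal is unsuitable because retention of inserted pH-low insertion peptide (pHLIP) probably outweighs restricted penetration over this period.

Intact spheroids will receive 2 µM pHLIP variant 3 or K-pHLIP control for 24 hours before washing, fixation in 4% paraformaldehyde, and equatorial cryosectioning at 5 µm. Background-subtracted intensities will be binned every 20 µm.

We will locate three zones in each profile: a moderate adsorption rim of about 50 µm, a trough at roughly 50-100 µm, and the bright interior. Specific signal at depth d will be S(d) = P(d) − K(d) × P(rim)/K(rim), where P denotes probe and K denotes control. Tissue will be classified as acidic only where the probe rises beyond the trough without a matching control rise.

Because this pattern is known from only one colorectal line, we will verify that core labeling requires active peptide. Weak cores will prompt time and size series to distinguish inadequate delivery from insufficient acidification. Numerical pH will require independent calibration.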